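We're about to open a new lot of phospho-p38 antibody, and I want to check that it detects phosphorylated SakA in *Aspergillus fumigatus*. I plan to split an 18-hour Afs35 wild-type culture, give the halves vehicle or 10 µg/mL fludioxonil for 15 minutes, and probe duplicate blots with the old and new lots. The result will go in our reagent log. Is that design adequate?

Yes, it is. A single strong dose causes trouble when you use a sensor deletion to ask how the drug signals. In mycelium of this age, ΔnikA can still partly respond to 10 µg/mL, which makes NikA look less important than it is at lower doses. You are treating only wild type and judging an antibody, so all you need is a dependable source of phosphorylated SakA. Your dose provides that, whichever input carries the signal.

Match the solvent in the two halves, harvest them quickly in the same way, and freeze them at once. Extract with phosphatase inhibitors and load equal amounts of protein. Use the same two extracts for both blots, with identical antibody dilutions and exposures, and include a total SakA or other loading control.

Look for a band at the expected size that strengthens with treatment. If neither lot shows it, check the extracts and transfer before blaming the new antibody. If the new lot shows the increase about as cleanly as the old one, log it as working and keep 10 µg/mL as your positive control.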